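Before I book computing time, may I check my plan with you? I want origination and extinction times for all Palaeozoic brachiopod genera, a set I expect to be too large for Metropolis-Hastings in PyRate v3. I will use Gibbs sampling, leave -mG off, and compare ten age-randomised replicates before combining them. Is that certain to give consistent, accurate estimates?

No, but it is the right plan. Including -mG makes Gibbs chains jump occasionally on some large brachiopod datasets. Excluding it gives times and preservation rates virtually matching those from Metropolis-Hastings. That match doesn't prove accuracy if genera really differ in preservation, and your replicates could still disagree, perhaps because their ages differ.

Go ahead, examining complete traces and each bin's preservation rates. Should replicates differ sharply, reseed the two furthest apart without redrawing ages, and combine only if each reproduces itself. Report that lineage differences in preservation were not modelled.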